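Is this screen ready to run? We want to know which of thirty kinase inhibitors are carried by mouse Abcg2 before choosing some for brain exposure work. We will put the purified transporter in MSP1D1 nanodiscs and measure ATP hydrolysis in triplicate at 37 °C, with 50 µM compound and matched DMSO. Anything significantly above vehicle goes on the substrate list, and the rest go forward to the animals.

Best answer: Look at what the scoring rule assumes, namely that an enzyme always turns over faster with a passenger than without. For any enzyme that idles, those are two separate speeds, and the assay sees a blend. Put the enzyme somewhere that it idles quickly, and a real passenger may leave the blend unchanged or drag it down.

If discs raise the idle rate of your protein, the errors will be false negatives. You would spend animals on compounds that you believe escape Abcg2, while it pumps them out of the brain.

With human ABCG2, the membrane system can reverse a substrate's effect. Topotecan stimulates in liposomes but lowers hydrolysis in nanodiscs, probably by slowing closure of the transporter. The discs still have headroom, since the smaller estrone-3-sulfate stimulates them. That evidence is narrow, and for the mouse protein it is only grounds for suspicion.

Run a pilot before the screen. Test vehicle, 50 µM topotecan, 50 µM estrone-3-sulfate and a known inhibitor in both discs and proteoliposomes, with 2 mM ATP and 10 mM MgCl₂. If the reversal carries over, topotecan should fall below vehicle only in the discs. Either way, record decreases as well as increases, and measure transport directly before calling any compound a non-substrate.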